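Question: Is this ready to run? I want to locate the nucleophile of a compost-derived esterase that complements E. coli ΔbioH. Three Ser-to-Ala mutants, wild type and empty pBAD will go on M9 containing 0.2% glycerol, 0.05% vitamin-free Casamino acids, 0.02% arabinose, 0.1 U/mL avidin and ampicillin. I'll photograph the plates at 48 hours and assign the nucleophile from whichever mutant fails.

Best answer: Most people would ask about stray biotin, but your avidin takes care of that. My concern is that you need a damaged component to fail outright while supplying it in bulk for a very light task. Damage often spares some function, and enough copies can then do the job. Neuroscientists meet something similar when a nominally silent receptor gene apparently leaks enough to admit a tracer, lighting up cells that are then miscounted as connected.

Your colonies are just as easy to trigger. A cell needs only a few hundred biotin molecules, and that arabinose boosts expression roughly 50-fold. All three mutants could grow, and you would cross off the true nucleophile with the others.

Since even a catalytic Ser-to-Ala mutant can complement when induced, add two plates before starting. One is your recipe without arabinose, which is the deciding test. The other has biotin and no avidin, to confirm viability. Score the uninduced plate provided that wild type grows well and empty vector doesn't. If wild type needs arabinose, work up from zero to the smallest effective dose.

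A mutant matching wild type uninduced probably still has its nucleophile. One that grows only with arabinose, or on neither biotin-free plate, is your candidate. Instability can look the same, so purify it and compare it with wild type from 3 to 100 nM.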